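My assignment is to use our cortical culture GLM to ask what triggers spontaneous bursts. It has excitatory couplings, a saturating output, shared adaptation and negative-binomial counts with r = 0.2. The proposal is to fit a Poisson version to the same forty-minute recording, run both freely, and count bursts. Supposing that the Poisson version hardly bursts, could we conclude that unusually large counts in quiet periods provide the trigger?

This comparison changes the noise in a self-exciting system and also lets the fit change the feedback. An event can then disappear either because nothing sets it off or because nothing keeps it going. Moreover, once feedback has saturated, noise acts mostly in one direction, since only the dips have much effect.

Our two versions would differ in their couplings as well as their samplers. The Poisson couplings may simply be unable to support a burst. And the excess variance, λ²/r, is small just where the trigger story needs it: it adds 20% at a mean count of 0.04, compared with 500% at a mean of one. We could end up crediting the noise with ignition when its larger effect is probably to interrupt bursts with empty bins.

So I couldn't draw that conclusion. In this kind of model, scarce bursts follow a Poisson refit, but Poisson sampling with the original parameters leaves them frequent and prolongs them. The overdispersion seems mostly to bring bursts to an end.

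That rests on qualitative evidence from one preparation, so I'll add a third simulation, freezing every parameter of the negative-binomial fit and changing only the draw. I'll measure durations and quiet intervals in all three, as well as counting events. If the third still bursts readily, overdispersion isn't needed for ignition, and if its bursts run longer, I'll report that as support for a role in termination.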